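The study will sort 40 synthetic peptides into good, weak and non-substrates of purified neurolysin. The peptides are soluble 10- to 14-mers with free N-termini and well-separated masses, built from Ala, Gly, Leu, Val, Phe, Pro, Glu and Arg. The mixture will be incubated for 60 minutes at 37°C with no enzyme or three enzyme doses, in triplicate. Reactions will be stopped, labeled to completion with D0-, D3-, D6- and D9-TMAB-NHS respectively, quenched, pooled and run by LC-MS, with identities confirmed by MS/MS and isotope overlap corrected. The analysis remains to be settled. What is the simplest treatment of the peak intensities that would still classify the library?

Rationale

Each peptide will appear as a quartet whose D0 member represents no enzyme. Dividing the other three intensities by that member gives the fraction remaining at each dose, with ionization efficiency canceling within the quartet. More elaborate treatment is warranted only if something makes those ratios misreport cleavage.

Label number could complicate the pattern, but these sequences lack lysine, so each carries one tag at its N-terminus. They also lack tyrosine, serine, threonine and cysteine, leaving little scope for side labeling. The resulting 3 Da spacing causes isotope overlap, which is already corrected. Cleavage products acquire tags too, but they are lighter than their parents, and MS/MS confirmation guards against mistaking one for another library member.

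Deuterium can shift retention and expose channels to different ion suppression. In TMAB, however, it sits on methyl groups around a permanently charged nitrogen, which interacts little with the reversed phase, so the four forms essentially coelute. Loss of trimethylamine during fragmentation removes the isotopic code, but quantification uses the intact precursors. Neither effect should move a peptide between broad classes.

Unequal pooling might suggest normalizing each channel to its total or median. Here many peptides may really be depleted, so that would erase signal and make non-substrates appear to rise. Pipetting errors of a few percent are small beside the changes of interest and will show in the triplicates. Competition within the mixture also needs no model: peptides sharing one active site see the same free enzyme concentration, so their order of depletion still follows their specificity constants.

The analysis will therefore use the corrected D3/D0, D6/D0 and D9/D0 ratios, averaged across triplicates, without normalization or curve fitting. Good substrates will be those at least half consumed at the middle dose, non-substrates those retaining at least 80% at the highest, and weak substrates the remainder. The cutoffs are conventions, so borderline peptides could fall either way, but confidence is high that this treatment will sort the library adequately.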